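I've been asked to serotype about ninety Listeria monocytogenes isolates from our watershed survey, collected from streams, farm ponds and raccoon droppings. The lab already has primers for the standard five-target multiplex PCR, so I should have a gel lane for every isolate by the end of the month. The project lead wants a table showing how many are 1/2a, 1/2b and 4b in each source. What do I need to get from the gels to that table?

Each band will come from a marker gene, whereas serotype is defined by antigens, and the two can disagree. The usual 1/2b pattern, prs plus LMOf2365_2059 alone, also comes from 4b strains of ST782, which lack LMOf2365_1900, and from certain 1/2a strains that lack lmo0737 and carry LMOf2365_2059. Such strains occur in US surface water and wildlife, so I could overcount 1/2b and miss members of hypervirulent clonal complex 2. How large that overcount would be is unsettled.

Rerunning the PCR won't help me, even in silico, because it already reads the genes correctly.

My table therefore needs separate columns for profile and serotype. I can accept a 1/2b profile if independent typing puts the isolate in an established 1/2b clone such as ST5. The others need either core-genome multilocus sequence typing, clustered with references of known serotype, or serology with both O and H antisera. I'll request sequencing for those, ignore the software's PCR-serogroup field, and enter any still waiting as "1/2b PCR profile, serotype unconfirmed."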